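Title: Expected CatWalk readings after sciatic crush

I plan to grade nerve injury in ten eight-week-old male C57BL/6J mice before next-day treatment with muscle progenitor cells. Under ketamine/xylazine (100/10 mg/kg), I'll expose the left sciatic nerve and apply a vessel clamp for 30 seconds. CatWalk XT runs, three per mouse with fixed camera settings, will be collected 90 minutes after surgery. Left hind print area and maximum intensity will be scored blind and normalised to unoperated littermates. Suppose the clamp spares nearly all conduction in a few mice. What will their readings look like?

Mice with nearly intact conduction would be expected to place the left hind paw normally, giving print areas and intensities close to those of their littermates.

However, the comparison assumes that they have recovered from the operation. Ketamine/xylazine at this dose gives roughly half an hour of surgical anaesthesia, and sedation and ataxia commonly last one to two hours or longer. At 90 minutes, many mice will crawl, stall or not cross at all. Those that walk will probably guard the freshly incised thigh, reducing print area and intensity just as a crush does. The unoperated littermates share neither effect, so normalisation and blinding cannot remove them. A left-to-right ratio would still include the guarding.

Record presurgical baselines, add sham-operated mice with matched anaesthesia and analgesia, and test at about 24 hours, just before treatment. Stimulating above and below the clamp site would check conduction directly.

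As planned, the spared mice will probably look injured or give unusable runs, and you will not reliably distinguish them from fully crushed animals.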